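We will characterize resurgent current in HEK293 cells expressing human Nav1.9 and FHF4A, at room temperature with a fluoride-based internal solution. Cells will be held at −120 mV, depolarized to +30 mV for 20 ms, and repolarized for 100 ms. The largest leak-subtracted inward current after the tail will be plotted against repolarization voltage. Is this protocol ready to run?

Review: Resting inactivation is the customary concern with Nav1.9, but holding at −120 mV addresses it. My objection is that the score accepts any inward current, and a readout with several sources overstates whichever one it is named for. Plant engineers meet this when they count lost binding of a sugar-recognizing protein as successful modification, although chains lacking the sugar altogether also fail to bind.

Here the maximum can capture a sustained current that develops over tens of milliseconds even without FHF, probably window current. That would inflate resurgence and distort its voltage dependence.

Please revise to measure the FHF-dependent hump, which peaks near 2 ms. Add FHF-free controls, and measure from when their tails subside, around 4 ms or earlier, until just before the slow current develops. Normalize to the peak transient near −30 mV, and report late current separately without subtracting it.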